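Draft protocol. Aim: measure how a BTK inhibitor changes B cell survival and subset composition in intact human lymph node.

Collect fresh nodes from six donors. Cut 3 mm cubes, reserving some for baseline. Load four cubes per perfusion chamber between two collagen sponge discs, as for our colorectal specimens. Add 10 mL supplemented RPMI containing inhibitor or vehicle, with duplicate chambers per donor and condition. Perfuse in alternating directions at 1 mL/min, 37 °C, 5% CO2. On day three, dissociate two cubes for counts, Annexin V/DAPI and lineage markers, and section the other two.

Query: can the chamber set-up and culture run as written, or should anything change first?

Four 3 mm cubes make about 0.1 mL of tissue, plausibly fifty to a hundred million lymphocytes. Ten millilitres of medium is modest for that number, but most are resting, so nutrient exhaustion isn't my first concern. Oxygen diffuses only a few hundred micrometres into dense tissue, against 1.5 mm to each centre, which argues for keeping perfusion.

What else does that flow do? At 1 mL/min, over four litres pass through in three days. Assuming a chamber about a centimetre wide, the average velocity is roughly 200 micrometres per second, whereas interstitial flow is around one or less. Most medium will bypass the cubes, but it will sweep every cut face in both directions. Colorectal epithelium is held together by junctions and matrix. Lymphocytes sit loosely in a reticular mesh, now cut open, and crawl several micrometres per minute, enough for many to reach a surface within days. Collagen sponge pores are generally far wider than these cells.

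Even a loss of 1% per hour would remove half the cells by day three. Worse, BTK inhibition weakens chemokine responses and integrin adhesion in B cells, so treated tissue may empty faster. Vehicle chambers would not correct for that, and escape could masquerade as killing or a subset shift. Annexin staining of the remaining cells would not resolve it.

I think washout is a substantial risk, though I cannot predict its size, so I would change the mounting first. I would encase the cubes in a thin layer of low-melting agarose, leaving channels for flow around them. Because that also reduces transport, I would pilot one node against the sponge-only arrangement, comparing cell retention and core viability with baseline. In the main experiment, I would also count and phenotype cells recovered from the medium and supports before attributing any B cell loss to death.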